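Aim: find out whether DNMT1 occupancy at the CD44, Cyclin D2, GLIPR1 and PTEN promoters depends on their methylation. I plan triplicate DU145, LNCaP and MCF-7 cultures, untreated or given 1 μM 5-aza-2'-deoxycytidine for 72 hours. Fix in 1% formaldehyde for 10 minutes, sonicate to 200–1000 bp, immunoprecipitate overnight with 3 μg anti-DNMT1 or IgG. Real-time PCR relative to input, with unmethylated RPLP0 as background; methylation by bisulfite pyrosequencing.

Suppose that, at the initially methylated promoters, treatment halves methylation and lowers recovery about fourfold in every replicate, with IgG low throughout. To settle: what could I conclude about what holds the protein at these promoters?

I could conclude that treatment lowers DNMT1 recovery, but not that methylation holds it at these promoters. Once incorporated into DNA, 5-aza-2'-deoxycytidine covalently traps DNMT1 and triggers its degradation, so 1 μM for 72 hours should remove most of the free enzyme. That alone could lower recovery fourfold, and methylation would fall as a consequence. Input, IgG and RPLP0 do not correct for lost protein, and every replicate shares the problem.

I will blot for DNMT1 to measure the depletion. To test recruitment, I will wash out the drug, wait for protein levels to recover, and repeat the ChIP at promoters that remain demethylated by pyrosequencing.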